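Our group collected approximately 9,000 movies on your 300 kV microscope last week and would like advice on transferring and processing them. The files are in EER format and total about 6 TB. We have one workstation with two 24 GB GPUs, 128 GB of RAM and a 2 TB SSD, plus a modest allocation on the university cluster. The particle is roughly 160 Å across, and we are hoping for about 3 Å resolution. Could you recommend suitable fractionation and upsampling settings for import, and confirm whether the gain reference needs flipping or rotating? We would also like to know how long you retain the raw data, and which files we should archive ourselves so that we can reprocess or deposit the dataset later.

I would import without upsampling (the 4K grid) and group frames to about 1 electron per Å² per fraction, typically 40 to 60 fractions. This suits 3 Å if your physical pixel is about 1.2 Å or smaller. Use 8K for coarser pixels, or later if you approach Nyquist. Note that cryoSPARC asks for the number of fractions, whereas RELION asks for frames per fraction.

The gain orientation and our retention period both need confirming against your session, so please send us its date and ask for the deletion date in writing. Meanwhile, copy everything now. The EPU .gain file normally needs no flip or rotation, but test about 20 movies, since a wrong orientation leaves a fixed pattern in the averaged micrographs.

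Transfer to cluster storage with Globus or rsync and verify checksums, allowing roughly a day at gigabit speed. Run motion correction there, saving 16-bit micrographs. Your workstation can handle the rest, with the SSD reserved for particle caching. Start with a box of about 300 Å, binned to 2 to 3 Å per pixel, then re-extract for refinement.

Archive two copies of the raw EER files, gain reference, any defect file and session metadata, including pixel size, dose, voltage and spherical aberration. For deposition, also keep final particle metadata, half maps and masks.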